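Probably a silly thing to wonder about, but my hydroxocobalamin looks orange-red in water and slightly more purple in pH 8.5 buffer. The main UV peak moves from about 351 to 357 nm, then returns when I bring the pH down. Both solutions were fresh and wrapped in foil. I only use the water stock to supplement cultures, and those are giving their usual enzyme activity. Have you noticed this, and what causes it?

That's normal, well-known behaviour for hydroxocobalamin, and your stock sounds fine. The water molecule bound to the cobalt can lose a proton, with a pKa of about 7.8. In unbuffered water, which is usually slightly acidic, you mostly have aquacobalamin, whatever the bottle says. It is orange-red and peaks near 351 nm. At pH 8.5, roughly 80 to 85% is the hydroxo form, which looks more purple and peaks near 357 to 358 nm because hydroxide donates more electron density to the cobalt.

The peak's return when you lower the pH is good evidence that nothing has degraded. The two forms interconvert rapidly, so your cultures get whichever mixture the medium's pH dictates, and you can keep using the foil-wrapped water stock as usual. If you ever check its concentration by absorbance, just use a fixed pH and the matching extinction coefficient.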